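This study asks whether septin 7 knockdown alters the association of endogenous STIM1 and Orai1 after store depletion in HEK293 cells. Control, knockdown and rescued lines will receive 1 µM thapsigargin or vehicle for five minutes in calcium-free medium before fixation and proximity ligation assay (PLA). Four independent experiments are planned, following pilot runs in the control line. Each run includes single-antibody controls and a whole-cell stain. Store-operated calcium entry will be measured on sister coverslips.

**Primary readout.** The endpoint will be selected from the pilot and recorded before any lines are compared. Spot count, area and integrated intensity will be assessed in thapsigargin-treated control cells (positive) and vehicle-treated control cells (negative). The measure that separates them most reproducibly will be primary, and the pilot will supply the expected effect size.

**Rationale.** Depletion concentrates both proteins at ER-plasma membrane junctions, where PLA spots may become larger, more numerous or both. Counting alone could therefore miss a real response. Merging of unresolved products is a possible but untested explanation. Findings differ between laboratories for unknown reasons, so anyone following this plan should verify the readout locally.

**Procedure.** The following settings are working defaults.

1. Samples to be compared will be processed side by side with identical amplification times, which influence spot size.
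2. Confocal images will be unsaturated, with several pixels spanning the smallest spot. One plane selection rule will apply throughout.
3. Cells will be segmented on the whole-cell stain, and PLA background will be subtracted.
4. Single-antibody controls will define one threshold per experiment, which must retain spots in vehicle-treated cells. It will not vary between images, because area depends on it.
5. Fiji's Analyze Particles will be run within each cell with a noise-excluding minimum size. No watershed, circularity filter or tight maximum will be applied, as these would divide or reject enlarged spots.
6. Count, total area and integrated intensity will be exported. Mean spot area (µm²) will equal total PLA-positive area divided by count. Cells without spots will have no mean area but will contribute to the other measures.
7. The change from vehicle to thapsigargin will be calculated within each line, and these changes will be compared between lines across independent experiments.

**Checks and reporting.** The analysis will be repeated at modestly higher and lower thresholds, and area will be checked against intensity. Any loss or rescue of the response will be compared with calcium entry. All measures will be reported, with area interpreted as a relative proximity index rather than a number of complexes.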